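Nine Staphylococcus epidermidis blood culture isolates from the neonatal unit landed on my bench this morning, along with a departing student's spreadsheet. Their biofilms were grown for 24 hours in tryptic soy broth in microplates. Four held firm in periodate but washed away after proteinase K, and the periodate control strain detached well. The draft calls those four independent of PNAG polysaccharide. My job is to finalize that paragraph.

These readings fall only when biofilm lets go, and periodate may oxidize PNAG without breaking it apart. Our four could therefore need both PNAG and protein, however well the control detached.

Before keeping that claim, I need to cleave PNAG directly. I will give washed wells 20 µg/ml dispersin B for 30 minutes at 30°C, then stain. Reproducible loss relative to buffer changes the description to "mixed". Some groups find periodate works on all their strains, so matching periodate wells will tell me whether the discrepancy occurs here.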